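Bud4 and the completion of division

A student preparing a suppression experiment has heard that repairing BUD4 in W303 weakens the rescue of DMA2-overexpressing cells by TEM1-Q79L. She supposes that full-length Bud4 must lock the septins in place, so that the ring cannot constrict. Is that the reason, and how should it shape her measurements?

Most repaired cells do clear their septins and constrict, and they proliferate. What they lack is the full recovery of division that cytometry shows with the native truncation. The cause is unsettled. Bud4's C-terminus may hinder a step after constriction, either blocking division or just delaying separation, since attached cells register as one.

Movies therefore cannot establish complete rescue, even when paired with profiles from unrepaired cells. She should run synchronized cytometry on the filmed strain, include wild-type and defect-only controls of the same BUD4 genotype, and report division separately from constriction.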